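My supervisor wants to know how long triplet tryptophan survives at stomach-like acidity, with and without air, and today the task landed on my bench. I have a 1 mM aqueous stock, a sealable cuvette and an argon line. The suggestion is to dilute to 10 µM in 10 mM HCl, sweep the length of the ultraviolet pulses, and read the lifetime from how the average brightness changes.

That reading assumes brightness changes only because molecules go dark. Would it hold here? At pH 2, most of my tryptophan is the weakly emitting cation. Excitation probably drops its carboxyl pKa from around 2.5 to 1, feeding a zwitterion about three times brighter. In plain HCl, the balance readjusts slowly, so I should expect a gain in signal across 0.5–10 µs. The aerated triplet appears at 1–3 µs and could be cancelled outright. Argon would enlarge the triplet but leave the competing process in place.

So I need faster proton exchange, and 40 mM HEPES should provide it. It feels odd at pH 2, but holding the pH is not its job. I'll dissolve 0.953 g, add 1 mL of stock, titrate with HCl and make up to 100 mL.

Since the mechanism is only inferred, I'll also try lower concentrations under my strongest illumination and look for the shape to level off by 40 mM. Then I can record both gas conditions at several powers and fit each globally, allowing for the radical and a slower dark state.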